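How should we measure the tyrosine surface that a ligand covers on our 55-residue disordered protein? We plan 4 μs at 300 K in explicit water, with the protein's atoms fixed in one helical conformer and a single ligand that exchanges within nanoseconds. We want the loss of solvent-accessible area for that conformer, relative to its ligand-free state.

Too few binding events would be the usual fear, but nanosecond exchange gives you plenty.

The handy reference, your unbound frames, is selected by the binding process itself. That can mislead when there are different shapes to select among. With a flexible disordered chain, ligands probably capture compact forms, and unbound frames can be about 1 Å too large in radius of gyration. Size and helicity must then be judged against a separate ligand-free run.

Your protein, however, has fixed coordinates. Every frame contains the same shape, so binding has nothing to sort. Use frames with the ligand well clear, say beyond 10 Å, as the reference. Calculate tyrosine accessibility with a 1.4 Å probe, including the ligand as an obstacle, subtract the bound average from the reference, and report blocking errors.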